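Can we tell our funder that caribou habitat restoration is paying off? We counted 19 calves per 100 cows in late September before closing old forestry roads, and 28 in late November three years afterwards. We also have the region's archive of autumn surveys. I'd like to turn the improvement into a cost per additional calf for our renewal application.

Observed calf:cow ratios can increase during autumn even while calves die, perhaps because mothers are slow to join easily spotted groups. Your November count could therefore flatter the project. Using the archive, regress ratio on calendar day and year, with a random herd intercept, separating growing from declining periods. Multiply the daily slope by your roughly 60-day gap and subtract that from your gain of nine. Redo this with both slope confidence limits, significant or not, and add sampling error. Carry that whole range into your costing. If it includes zero, you cannot yet claim any additional calves.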